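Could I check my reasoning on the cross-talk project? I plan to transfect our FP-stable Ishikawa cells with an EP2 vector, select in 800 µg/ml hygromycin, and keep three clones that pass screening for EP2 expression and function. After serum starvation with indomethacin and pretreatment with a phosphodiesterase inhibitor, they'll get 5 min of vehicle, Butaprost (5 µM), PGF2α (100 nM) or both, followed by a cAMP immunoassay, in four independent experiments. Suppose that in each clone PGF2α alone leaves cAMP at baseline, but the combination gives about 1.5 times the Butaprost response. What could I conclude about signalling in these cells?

My first thought is that overexpressing EP2 and picking clones could shift the levels of FP, EP1, EP3 or EP4. But all four treatments are compared within each clone, so any shift is shared between them. It could alter the size of the enhancement, but the interaction would still be real, and a chance clonal quirk is unlikely to recur in all three.

I also wonder whether the agonists reach other receptors. Butaprost is fairly selective for EP2, which is abundant here. PGF2α has some affinity for EP1 and EP3, but at 100 nM in cells overexpressing FP, I'd expect FP to dominate. Indomethacin makes secondary prostaglandin release unlikely, and the phosphodiesterase inhibitor makes slower cAMP breakdown a poor explanation.

Since PGF2α alone does nothing to cAMP, additivity predicts the Butaprost response alone. I'd therefore conclude that PGF2α, most likely through FP, potentiates EP2-driven cAMP production by about 50% in these engineered cells. The five-minute timescale points to regulation of existing signalling proteins, plausibly Gq and calcium acting on adenylyl cyclase. An FP antagonist such as AL-8810, followed by Gq inhibition or calcium chelation, would test that route. Whether it operates at native receptor levels is a separate question.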